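Shuffling the connections in a simulated neural network is meant to reveal how much performance depends on learned wiring. I read that it can also leave some neurons short of inhibition, probably destabilising activity, so the collapse flatters the wiring. A random network with matched excitation and inhibition is fairer. A control has to preserve whatever the system needs just to run.

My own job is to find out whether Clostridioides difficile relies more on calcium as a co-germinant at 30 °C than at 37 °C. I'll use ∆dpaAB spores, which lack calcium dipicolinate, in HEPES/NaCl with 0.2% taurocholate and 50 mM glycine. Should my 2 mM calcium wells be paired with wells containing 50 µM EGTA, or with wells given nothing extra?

The first choice removes the signal by removing the substance, and anything else that needs the substance will fail under the signal's name. EGTA would be my shuffle, with background calcium standing for stable activity. I might see little germination at either temperature and wrongly call the signal essential at both.

Germination appears to need a few micromolar calcium, probably as a cofactor, whereas signalling takes far more. I needn't build a matched control, since untreated buffer already keeps the trace. I'll add nothing extra. On separate plates, I'll titrate EGTA up to 50 µM at each temperature, then see whether equimolar CaCl2 relieves the lowest blocking dose without stimulating by itself.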